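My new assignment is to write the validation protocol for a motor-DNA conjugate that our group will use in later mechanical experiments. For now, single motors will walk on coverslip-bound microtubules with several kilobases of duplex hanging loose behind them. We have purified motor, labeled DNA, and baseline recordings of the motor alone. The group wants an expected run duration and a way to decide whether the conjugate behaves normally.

It is tempting to require an unchanged duration because the drag is far below a piconewton. That criterion could reject a healthy conjugate. A visible run lasts until the motor escapes, and 3 kb of DNA makes it diffuse about ten times more slowly. It therefore has longer to rebind. The diffusion time, x²/(2D) for distance x and diffusion coefficient D, is still under a millisecond over tens of nanometers, so our camera would join successive runs together.

1. I will budget for about 1.5 times the baseline. Roughly 35-50% extra is plausible for kinesin-1 with 3 kb, but support is thin and the value may vary with motor, cargo, and salt. Movies, dye lifetimes, and microtubules must accommodate the tail of a doubled mean.

2. I will image motor and DNA in different colors and score colocalized runs separately. This is essential, since unconjugated motors may be the majority. They also provide a control in the same chamber.

3. I will fit both populations using one minimum duration, then resample runs within each to get a confidence interval for the ratio of means.

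4. I will interpret it with τ_cargo = τ_bare/(1 − p), where p is the chance that cargo turns an escape into unseen rebinding. This assumes short gaps and the same intrinsic detachment rate. A p of one third adds half to the duration. The distribution remains exponential, so its shape cannot rule this out.

5. I will confirm that velocity is unchanged and that DNA alone does not stick to microtubules. Because rebinding is an inference, I will try shorter DNA or more salt, expecting a smaller ratio.

For the mechanical work, I must leave this factor behind. A stretched, anchored tether recoils on detachment, giving a backward slip unless the movement is below our spatial resolution. The conjugate is a potentially inflated zero-load reference, so the bare duration goes beside it.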